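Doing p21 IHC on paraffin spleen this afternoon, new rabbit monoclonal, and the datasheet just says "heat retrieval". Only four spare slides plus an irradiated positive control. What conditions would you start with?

I'd start with Tris-EDTA, pH 9, for 20 minutes at 95 to 100°C, then cool for 20 minutes.

1. Block with 3% peroxide for 10 minutes, since spleen is rich in peroxidase, then 5% goat serum for 30.
2. Stain the irradiated control and one spare at the datasheet dilution, or 1:100, for an hour at room temperature. Use a second spare without primary.
3. Detect with anti-rabbit HRP polymer and DAB, keeping the haematoxylin light.

Expect nuclear staining in irradiated white pulp and little in untreated spleen. Save two slides to adjust: overnight primary at 4°C if weak, or citrate pH 6 if background is high or sections lift. If the control is a single slide, confirm that the clone recognises your species before using it.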